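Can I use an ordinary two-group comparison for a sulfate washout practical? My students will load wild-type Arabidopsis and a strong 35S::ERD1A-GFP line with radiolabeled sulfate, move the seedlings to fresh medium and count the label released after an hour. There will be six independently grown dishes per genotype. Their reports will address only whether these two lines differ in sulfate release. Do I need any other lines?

Your two lines are enough. Additional ones become necessary when someone uses a strong ERD1A overexpresser to judge whether the gene restores normal phosphate release. Very high expression raises that release at least as much as deleting the gene does, so that question needs native-promoter lines. Your students are counting sulfate, whose release is unchanged by ERD1A overexpression, and they are making no claim about complementation.

Use seedlings of the same age, and keep loading time, rinses and medium volume equal. At the end of the hour, count both the medium and the tissue. Calculate the fraction released as medium counts divided by the sum of medium and tissue counts, which allows for differences in how much label each dish took up. Treat each dish as one replicate, plot all the values, and report the difference between genotypes with a confidence interval. Welch's t-test is a reasonable choice if you want them to practice a test.

Expect similar sulfate release from both lines, and run the practical as you have designed it.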